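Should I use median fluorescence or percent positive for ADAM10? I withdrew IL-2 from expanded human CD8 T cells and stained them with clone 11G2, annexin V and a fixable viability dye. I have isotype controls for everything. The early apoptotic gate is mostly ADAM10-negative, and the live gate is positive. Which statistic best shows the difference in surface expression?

Neither will show it with that clone alone. T cells undergoing apoptosis can lose nearly all 11G2 binding at a time when ADAM10 is shedding more substrate. The suspected culprit is the very phosphatidylserine that defines your annexin gate, which may draw the epitope too close to the cell surface for binding. The evidence for that mechanism is indirect, but both statistics would confuse hidden protein with missing protein, and an isotype cannot distinguish them.

Get an antibody recognizing another extracellular part of ADAM10. Check its specificity on knockout cells, and check that it agrees with surface biotinylation and immunoblotting of your sorted populations, since it might be masked too. Then run both antibodies in parallel on cold, unfixed cells and gate out anything that takes up viability dye.

For each, subtract the gate's own background from its median and divide apoptotic by live. If only 11G2 plunges, masking is likely. If both drop similarly, you have evidence of surface loss. Label your existing plot "11G2 epitope accessibility" and say that abundance was not determined.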